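You might write off the channel CALHM6 as dead. Removing external calcium makes its relative release ATP, but does nothing detectable for CALHM6, even in immune cells that make plenty. It is probably waiting inside the cell until activation brings it to the surface.

Now take an engineered sensor for the metabolite NADPH. Cells make it, and it carries a mitochondrial address, but it fails to build up in mitochondria. Shorten its flexible linker and it gets there, though nobody knows why. You can have a good molecule, then, and get nothing from it because of where it sits.

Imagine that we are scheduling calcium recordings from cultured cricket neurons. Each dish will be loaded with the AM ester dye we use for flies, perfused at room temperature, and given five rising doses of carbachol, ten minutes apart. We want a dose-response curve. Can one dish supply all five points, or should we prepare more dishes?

That schedule requires our reporter to be in the right place for nearly an hour. The channel needs the surface, the sensor needs mitochondria, and our dye needs the cytosol. But the dye can arrive and then be removed, so we must check late as well as early. If it drains away, our highest doses get the weakest reporting, and we might announce desensitisation.

For crickets, this is only a suspicion. We do know that cultured migratory locust neurons swiftly sequester and eject several common AM dyes, and that Cal-520 AM loads them well. So pilot Cal-520 beside the fly dye, using 8 µM for 90 minutes at 30 °C. Give 5 µM calcimycin, an ionophore that raises calcium without receptors, early in some dishes and late in others. If both responses are strong and similar, the dye can support five doses. If the late one sags, change the loading or book shorter sessions with more dishes.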